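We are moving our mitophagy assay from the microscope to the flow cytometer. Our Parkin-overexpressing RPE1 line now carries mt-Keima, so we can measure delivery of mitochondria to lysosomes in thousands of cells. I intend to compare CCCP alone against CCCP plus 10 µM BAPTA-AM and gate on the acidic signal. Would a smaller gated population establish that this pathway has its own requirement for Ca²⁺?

It would not. Delivering mt-Keima to lysosomes depends on the general autophagy machinery, and 10 µM BAPTA-AM markedly lowers autophagic flux in these cells, even without CCCP. A mitochondrial reporter cannot separate that defect from a selective one, however many events you collect.

Drop the chelator to 5 µM. That concentration inhibits clearance less strongly and leaves flux without a detectable change. Try three hours of CCCP plus chelator followed by 21 hours in fresh medium, but do not count on the washout to rescue 10 µM. Brief exposure has not been shown to protect flux.

Before adopting any other dose or trigger, blot for lipidated LC3 with and without 200 nM bafilomycin A1. Keep a dose only if vehicle shows a clear rise and the chelator matches it. Leave bafilomycin out of the cytometry samples.

A smaller population at 5 µM could still reflect an off-target action. Pair that run with a mitochondrial Ca²⁺ uniporter knockdown, checked for flux and scored by microscopy too, and base your Ca²⁺ claim on their agreement.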